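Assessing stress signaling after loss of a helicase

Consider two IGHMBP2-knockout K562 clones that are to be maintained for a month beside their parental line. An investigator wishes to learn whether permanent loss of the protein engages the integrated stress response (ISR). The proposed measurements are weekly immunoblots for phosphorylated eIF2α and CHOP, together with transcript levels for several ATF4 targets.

These markers suit acute, intense stress. In this knockout they show no detectable elevation, although measures of ATF4 translation increase modestly. Excluding a mild ISR therefore requires a translation reporter.

Each line receives mApple governed by ATF4's upstream open reading frames, plus constitutive EGFP. Once thapsigargin inducibility is verified, all lines, including parental, spend 24 hours in DMSO or 500 nM ISRIB, an ISR inhibitor. Median mApple/EGFP is measured by flow cytometry on four days and referred to the matching parental DMSO value. Both channels are examined, as reduced GFP can inflate the quotient. Re-expression of tagged IGHMBP2 is compared with the tag alone.

Is a clear answer guaranteed? No. The reporter does detect the shift in these cells, but ISRIB also lowers parental signal, and a stronger effect in knockouts is unproven. Even reversal cannot distinguish weak eIF2α phosphorylation, the probable cause, from altered reinitiation on the reporter.

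Run the assay nonetheless, and reserve "consistent with a mild ISR" for a gap that both ISRIB and re-expression significantly reduce.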